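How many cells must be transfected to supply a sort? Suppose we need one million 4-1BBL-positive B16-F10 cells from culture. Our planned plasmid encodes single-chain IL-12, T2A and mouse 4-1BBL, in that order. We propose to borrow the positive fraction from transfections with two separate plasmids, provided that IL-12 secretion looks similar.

A cell sorts as positive only when ligand reaches its surface. With N cells at harvest, positive fraction f and sort recovery r, the yield is N × f × r. Therefore N = 1,000,000 / (f × r).

In cultured B16-F10, this gene order drives f nearly to zero despite good IL-12 secretion, so the borrowed fraction badly underestimates N. Placing 4-1BBL before T2A and IL-12 returns f to about the two-plasmid value, although spleen-cell stimulation remains weaker.

Build that version, measure both surface ligand and secreted IL-12, and calculate N from the measured f.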